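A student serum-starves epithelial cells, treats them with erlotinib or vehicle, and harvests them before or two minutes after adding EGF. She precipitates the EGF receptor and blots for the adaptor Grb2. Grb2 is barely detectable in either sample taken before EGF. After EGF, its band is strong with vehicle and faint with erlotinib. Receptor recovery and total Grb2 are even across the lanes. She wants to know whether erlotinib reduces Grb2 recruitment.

Grb2 is nearly absent from the receptor until EGF arrives.

**Question 1. Why does that detail matter?**

It shows that the stimulus builds this complex. Interpretation needs extra care when a stimulus dismantles an existing one. In fibroblasts overexpressing KSR1, for example, EGF releases calmodulin from KSR1, and CGS9343B prevents the release while sparing resting binding. The antagonist then leaves more complex than vehicle, even after immunoprecipitation.

**Question 2. Could blocked release be affecting her comparison?**

No. She has almost no resting complex to preserve, and her vehicle lanes already establish that EGF increases binding. The ordinary reading applies, so a weaker band means less recruitment. This fits erlotinib's inhibition of the receptor kinase, which creates the phosphotyrosine docking sites for Grb2.

**Question 3. How should she quantify the effect?**

She should divide Grb2 by precipitated receptor in each lane, then subtract the resting ratio from the stimulated ratio for each treatment. If the increase is consistently smaller with erlotinib across at least three independent experiments, she can report that the drug inhibits recruitment.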